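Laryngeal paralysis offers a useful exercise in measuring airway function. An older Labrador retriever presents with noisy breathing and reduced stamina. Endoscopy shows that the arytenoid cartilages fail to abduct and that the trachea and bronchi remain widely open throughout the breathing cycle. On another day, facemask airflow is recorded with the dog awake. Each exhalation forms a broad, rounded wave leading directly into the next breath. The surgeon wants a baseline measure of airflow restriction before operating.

A hurried report based only on expiratory flow would understate this dog's obstruction, because a paralyzed larynx narrows chiefly during inspiration. Both limbs of the ordinary flow-volume loop should be read.

Such loops can conceal disease when severe bronchial collapse causes quick emptying followed by a lengthy trickle, which is better measured against time. Here the bronchi stay open and exhalation is one rounded wave, so the standard loop is appropriate.

Check the mask seal and sensor zero, then take five to ten consistent breaths without panting. Integrate flow and plot it against the resulting volume. Look for a flattened inspiratory limb with a relatively preserved expiratory limb. For every breath, divide peak expiratory flow by peak inspiratory flow, and calculate the same ratio using the flows at half the tidal volume. Restricted inspiration tends to raise both ratios.

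Record the medians with peak inspiratory flow, tidal volume and breathing rate. Repeat under similar conditions after recovery, when a rounder inspiratory limb and lower ratios would support improvement.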